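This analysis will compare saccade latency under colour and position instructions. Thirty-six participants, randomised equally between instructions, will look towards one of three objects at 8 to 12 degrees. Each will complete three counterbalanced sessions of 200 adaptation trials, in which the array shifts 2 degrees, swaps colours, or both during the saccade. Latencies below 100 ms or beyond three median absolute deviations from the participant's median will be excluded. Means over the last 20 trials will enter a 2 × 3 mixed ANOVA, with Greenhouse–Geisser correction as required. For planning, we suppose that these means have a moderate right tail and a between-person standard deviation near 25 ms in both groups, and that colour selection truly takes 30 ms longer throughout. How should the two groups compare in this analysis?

I'll begin with the size of the effect against the noise. Instruction varies between people, so the relevant comparison is 18 against 18, with each person averaged over three sessions. A standard deviation of 25 ms gives a standard error for the difference of about 8.3 ms. A 30 ms difference is therefore 1.2 standard deviations, with an expected t near 3.6. Averaging sessions could help a little, to the extent that some of that spread is session noise.

Does the right tail worry me? It would take severe skew or a few extreme participants to inflate the variance enough to hide this effect. With equal groups, similar spreads and only a moderate tail, the ANOVA should keep close to its nominal error rate and lose little power. Sphericity concerns only the session effect and interaction, so the Greenhouse–Geisser correction leaves the group test untouched.

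I also wonder whether the exclusions could shrink the difference. The deviation rule is centred on each participant's own median, so it moves with a 30 ms shift and does not penalise the slower group. If colour trials have a longer tail, trimming might remove a few milliseconds of the effect. The 100 ms floor should catch only occasional anticipations, since selecting among three objects usually takes considerably longer. Neither comes close to erasing 30 ms.

I therefore expect the colour group to be about 30 ms slower in all three session types, with a significant main effect of instruction. A typical result would be F(1, 34) around 13, p around 0.001 and partial eta squared near 0.28, with a 95% confidence interval of roughly 13 to 47 ms. Power is approximately 94% at a two-sided 5% level. Because the delay is constant, I expect no instruction-by-session interaction beyond chance, and the analysis is suitable as planned.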